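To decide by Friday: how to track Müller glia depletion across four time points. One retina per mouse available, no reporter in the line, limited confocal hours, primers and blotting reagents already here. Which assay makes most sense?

I'd count Sox9-positive nuclei in the inner nuclear layer on cryosections, using a widefield microscope. It's worth buying the antibody, because surviving Müller glia raise Gfap and often lower Glul and Rlbp1, so qPCR and blots can misreport how many remain.

Mark the dorsal side, fix eyecups in 4% paraformaldehyde for about an hour, cryoprotect in 30% sucrose overnight and cut at 12 to 14 µm. Stain for Sox9, starting around 1:500, with glutamine synthetase and DAPI. Exclude Sox9-positive astrocytes in the nerve fiber layer and the pigment epithelium.

Count three or four sections near the optic nerve head per eye, blind, at matched central and peripheral positions. Report cells per millimeter of retinal length, since thinning distorts counts per area. Five or six mice per group per time point is a reasonable start, with controls at least at the first and last. Stain all time points together, and save the confocal for representative images.

Flat mounts are better if depletion is patchy, but need much more confocal time. Choose qPCR or blotting only if your real question is gliosis or loss of support functions.

Before Friday, try to borrow some Sox9 antibody and test it on spare control sections. Bank extra slides from the study so you can confirm any loss with a second nuclear marker, such as Lhx2.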